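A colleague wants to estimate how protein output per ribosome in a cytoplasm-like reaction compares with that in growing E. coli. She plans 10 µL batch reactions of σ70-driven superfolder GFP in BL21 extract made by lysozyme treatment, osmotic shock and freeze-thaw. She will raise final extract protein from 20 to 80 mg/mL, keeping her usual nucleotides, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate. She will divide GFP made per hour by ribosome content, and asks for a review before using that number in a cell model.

Double the nucleoside triphosphates (NTPs) in the concentrated reactions before calculating anything per ribosome. The optimal NTP level rises with extract concentration. At standard levels, 80 mg/mL extract makes about a fifth as much GFP as dilute extract. Dividing that by four times as many ribosomes would make output per ribosome look about twenty times lower, and the model would inherit a shortfall that partly belongs to the recipe.

1. Confirm that both extract concentrations refer to final protein in the reaction, excluding RNA.
2. Make the concentrated reactions with 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP. This roughly triples yield. Three times the standard amount gives no further benefit. Keep the creatine phosphate, creatine kinase and magnesium as planned.
3. Keep the dilute benchmark at 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP, because extra NTPs inhibit it.
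4. Include a concentrated reaction at standard NTPs to show the size of the recipe's effect, and another with less magnesium to learn whether that change alone recovers yield.
5. Sample at several times, since an endpoint averages over any period after synthesis has stopped.
6. Run the samples unboiled on SDS-PAGE, and compare the fluorescent band with purified standards. This separates GFP from the strong autofluorescence of concentrated extract.
7. Take the slope while GFP is accumulating steadily, and divide by the ribosome concentration of that reaction.

Even after tuning, concentrated batch reactions yield little or no more than dilute ones, so she should not expect fourfold output from fourfold extract. The resulting rate describes this batch system and should carry its conditions with it. She should base the comparison with cells on the doubled-NTP reactions, and report the dilute benchmark alongside.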